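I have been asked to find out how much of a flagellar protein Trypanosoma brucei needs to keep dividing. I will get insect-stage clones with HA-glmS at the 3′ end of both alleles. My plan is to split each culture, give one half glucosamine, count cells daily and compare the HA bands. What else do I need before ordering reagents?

The cassette sits at the 3′ end, so even my untreated cells carry an altered gene. At pfut in Plasmodium falciparum, this insertion more than doubles expression, and losing two thirds of the protein then leaves about three quarters of normal. I can't assume that happens in trypanosomes, but I should check. Anti-HA won't tell me, since it cannot see the parent's protein.

So I need the untagged parent and an antibody to the flagellar protein itself. I'll grow parent and clones with and without glucosamine, choosing a dose that leaves the parent unaffected, and count all of them. I'll harvest at matched growth phase and normalise the bands to a loading control.

Untreated clone over untreated parent gives my baseline. Treated clone over untreated clone gives the fraction remaining. Their product is the share of normal protein left, and that is what I'll plot against growth.

If it stays close to one, continued division says little about need, and I'll arrange stronger depletion before judging the gene.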